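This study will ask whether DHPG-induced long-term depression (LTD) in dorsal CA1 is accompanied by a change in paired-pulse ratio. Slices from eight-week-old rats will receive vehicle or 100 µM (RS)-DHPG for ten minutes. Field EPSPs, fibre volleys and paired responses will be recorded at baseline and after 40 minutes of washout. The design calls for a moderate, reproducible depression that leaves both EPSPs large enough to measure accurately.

Concentration would need revisiting if we sought the largest LTD or compared capacity between groups, because 100 µM is only about half-maximal. That aim would require about 1 mM, checked against 3 mM. Here a moderate depression is what the design requires, so we will keep 100 µM.

We will confirm LTD from the fall in the gradient of EPSP slope against fibre volley amplitude. We will then divide the second EPSP slope by the first and compare changes in this ratio between DHPG and vehicle, accounting for slices sharing an animal.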